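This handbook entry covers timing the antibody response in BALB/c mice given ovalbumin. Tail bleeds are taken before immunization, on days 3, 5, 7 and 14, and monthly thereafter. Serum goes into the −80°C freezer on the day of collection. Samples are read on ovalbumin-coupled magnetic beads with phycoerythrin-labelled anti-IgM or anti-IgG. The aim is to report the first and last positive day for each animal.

Each reading arises when secondary antibody reaches serum antibody on a bead. Complement, which survives freezing, probably obstructs this and can cut signals about two- to tenfold. Weak bleeds then read negative although strong controls pass.

1. Split early, peak, late and negative sera, because findings vary among laboratories and need local confirmation.
2. Heat one undiluted portion at 56°C for 30 minutes to inactivate complement. Longer or repeated heating may damage IgM.
3. Assay both portions together in twofold steps from 1:20 to 1:160. Read isotypes separately, because dilution alone may recover abundant IgG yet miss weak IgM.
4. Calculate cutoffs for each isotype, treatment and dilution as the mean plus three standard deviations of about 25 negatives, because heating can raise background.
5. Confirm that heated signals decline with dilution and antigen-free beads stay near background, to guard against artifacts.
6. Adopt heating if it separates weak positives better, starting at 1:20. Process all bleeds alike so that days are comparable.
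7. Record remaining negatives as not detected under these conditions, since traces may still be present.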